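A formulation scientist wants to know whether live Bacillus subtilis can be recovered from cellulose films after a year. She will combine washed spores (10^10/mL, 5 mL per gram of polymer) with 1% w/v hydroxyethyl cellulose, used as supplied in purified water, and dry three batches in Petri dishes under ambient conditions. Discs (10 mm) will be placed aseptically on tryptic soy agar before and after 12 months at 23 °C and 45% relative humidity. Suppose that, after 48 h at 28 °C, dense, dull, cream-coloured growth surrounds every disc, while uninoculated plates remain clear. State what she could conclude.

Let's first count what goes into a disc. We have 5 × 10^10 spores per gram of polymer, and a 10 mm disc weighs roughly a few milligrams, so it carries around 10^8 spores. Washed spores have little to trigger germination in cellulose and water, and once dry they should readily tolerate a year at 23 °C and 45% humidity. On agar, the film hydrates and releases them with ample time to grow.

Could the growth come from something else? The polymer isn't sterilised, drying is ambient, and uninoculated plates test neither source. Stray Bacillus could look similar. But even a generous rough allowance of 100 to 1,000 organisms per gram gives us at most a few per disc, with perhaps a few more from the air. For these to mislead us, essentially all 10^8 added spores would have to fail while the rare contaminants survived on every disc in three batches. That is implausible, and the appearance fits B. subtilis.

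What does saturate is the readout. With doubling times of roughly an hour, a thousand survivors and a hundred million could both give dense growth by 48 hours. That would hide a large loss, but her question is only whether live cells can be recovered.

She can reasonably conclude that viable B. subtilis is recoverable from all three batches after 12 months under these conditions. To state what fraction survived, she would need to dissolve discs and compare dilution plate counts before and after storage.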